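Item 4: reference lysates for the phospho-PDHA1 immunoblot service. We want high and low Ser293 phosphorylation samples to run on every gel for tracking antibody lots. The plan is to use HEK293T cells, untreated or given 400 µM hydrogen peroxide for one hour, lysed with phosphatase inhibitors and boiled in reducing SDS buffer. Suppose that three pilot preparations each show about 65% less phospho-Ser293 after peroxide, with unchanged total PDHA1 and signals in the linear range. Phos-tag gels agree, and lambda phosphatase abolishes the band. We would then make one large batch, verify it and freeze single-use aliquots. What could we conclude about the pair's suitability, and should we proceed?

These lysates need to provide a reproducible difference in phospho-Ser293 against a constant amount of PDHA1. A 65% reduction gives roughly a threefold contrast, which is ample when both signals are in the linear range. Unchanged total PDHA1 argues against protein loss or unequal extraction, and three preparations show that the treatment can be repeated.

Peroxide could produce chemically different forms of PDHA1, so a weaker band might in principle reflect an oxidized epitope that binds antibody poorly. The Phos-tag result answers that concern by showing the change through mobility, and loss of the band with lambda phosphatase confirms that recognition depends on phosphate. PDHA1 also has other phosphorylation sites, which these tests do not fully distinguish. That would matter for establishing the site specificity of a new antibody, but the purpose here is to compare lots of an existing one against fixed samples.

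The response to peroxide can vary with cell density, medium and passage, and a large culture may receive a different dose per cell than a pilot. However, the large batch will itself be verified, so a weaker response would be caught before use. Differences among cells or dishes disappear into the common lysate, and every gel then receives the same material. Whether other cell types respond similarly is irrelevant to that function. Drift after lysis is also well covered, because inhibitors and boiling in SDS stop the enzymes that would alter phosphorylation, while single-use aliquots avoid differences in thawing history.

On the supposed results, the pair is suitable as high and low references for tracking antibody lots. Proceed with the large batch, verify it as planned and freeze the aliquots.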